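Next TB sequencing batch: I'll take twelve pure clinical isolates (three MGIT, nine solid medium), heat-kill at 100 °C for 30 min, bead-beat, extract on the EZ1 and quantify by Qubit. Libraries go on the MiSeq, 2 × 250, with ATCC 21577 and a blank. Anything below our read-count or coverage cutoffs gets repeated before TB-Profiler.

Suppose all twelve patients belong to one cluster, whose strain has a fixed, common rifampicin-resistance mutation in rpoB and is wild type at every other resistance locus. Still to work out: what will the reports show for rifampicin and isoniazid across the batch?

The main difference among your isolates is the culture medium, so it is worth asking whether that could alter a call. MGIT cultures can yield less mycobacterial DNA and carry more background material than colonies. However, these isolates are pure, and poor yield would show up as low coverage and trigger a repeat. Culture can also shift the proportions in a mixed population, but a fixed mutation leaves no susceptible subpopulation to take over. Changing the call would require a new variant to arise and spread during routine culture, which is very unlikely.

Heating may fragment or denature some DNA, but that affects library yield and would not consistently change one base. At passing coverage, a common fixed rpoB mutation should appear in nearly every read spanning it.

All twelve reports should therefore show rifampicin resistance with the same rpoB mutation at close to 100% frequency, and no isoniazid-resistance mutation, meaning predicted susceptibility, regardless of medium. TB-Profiler should classify them as RR-TB rather than MDR-TB. Although the two resistances often occur together, it calls isoniazid independently from loci such as katG and the inhA promoter, which are wild type here.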